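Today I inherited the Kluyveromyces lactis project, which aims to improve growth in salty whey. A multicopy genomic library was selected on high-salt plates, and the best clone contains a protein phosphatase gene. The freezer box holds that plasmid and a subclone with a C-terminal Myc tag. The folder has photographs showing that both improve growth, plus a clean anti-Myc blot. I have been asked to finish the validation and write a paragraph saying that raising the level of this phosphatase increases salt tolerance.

Before I write that, has either plasmid ever made the ordinary phosphatase? The Myc version certainly has an extension. The library version might too, if its fragment ends before the stop codon. Their agreement could just mean that disturbing the C terminus helps. The blot cannot tell me, and an early stop would abolish rescue under either explanation.

I will start by reading across both ends of the insert and locating the gene's own start and stop. If the frame continues into the backbone, I will translate until it terminates and note what was removed and added. Even a tiny change makes it a mutant allele.

The construct I need most is missing from the box. I will amplify the entire gene from wild-type DNA, including its promoter and 3′ UTR, and clone it into the library backbone with no tag. It goes on the same salt plates as the original, the Myc version and empty vector, since differences in medium could mislead me. If it performs about as well as the original, I can write the paragraph.

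If it fails, the gene is still interesting. I will remake the precise library variant and also give the complete protein an unrelated tail, holding promoter and 3′ UTR constant. Tolerance from both would mean that an altered end matters, but no particular tail is needed. Tolerance from the library variant alone would send me to separate the deletion from the extension. If the remake fails, I will revisit the rest of the insert and any regulatory DNA it lacks.

Since this is an enzyme, I will put a known inactivating substitution into a working construct and the original plasmid. Losing tolerance at unchanged protein levels would show that catalysis is needed too.

I have no good estimate of how often tails do this, so the plates must decide. My report will name the exact allele. Today it can say only that the Myc construct is sufficient.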